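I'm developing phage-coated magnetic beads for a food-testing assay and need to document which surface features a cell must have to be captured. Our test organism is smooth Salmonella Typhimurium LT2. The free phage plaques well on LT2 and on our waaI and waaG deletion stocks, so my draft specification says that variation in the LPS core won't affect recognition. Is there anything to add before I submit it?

Hold that claim until you have tested an altered core beneath intact O-antigen. Both stocks are rough, and their exposed proteins could admit a phage that depends entirely on a core sugar to recognise smooth cells. Nobody knows how widespread this behaviour is.

1. Build ΔwaaB, which lacks the branch galactose, plus a complemented version. Check by silver staining that the O-antigen ladder matches LT2's.
2. Add ΔwaaL, which has a full core without O-antigen. Divide titres on your rough stocks by its titre, and titres on smooth mutants by LT2's.
3. Assay adsorption on all of them, however well they plaque, because your beads depend on attachment. Use 0.01 phage per cell for 20 minutes initially, adjusting from an LT2 time course. The fraction attached equals 1 − (supernatant titre / cell-free control titre).

If ΔwaaB loses binding and plaquing, and complementation restores both, list the galactose as required. If it behaves like LT2, state only that this one sugar is unnecessary.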